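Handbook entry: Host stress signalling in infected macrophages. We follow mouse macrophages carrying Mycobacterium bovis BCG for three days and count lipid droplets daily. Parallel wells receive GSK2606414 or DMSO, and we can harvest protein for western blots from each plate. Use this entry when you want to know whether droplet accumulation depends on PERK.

1. Harvest mock and infected wells, with and without drug, on every day that you count droplets. Selectivity can change with time. In Zika-infected A549 cells, the drug leaves IRE1α phosphorylation intact at 24 hours but partly lowers it at 48 and 72. That knowledge comes from one line and one strain, so measure the direction and timing in macrophages.

2. Include tunicamycin or thapsigargin wells, with and without drug, to show that the antibodies and inhibitor work.

3. Blot phospho-IRE1α and total IRE1α alongside PERK and a loading control at every harvest. This step matters most, since a PERK-only panel cannot reveal a second affected arm. Check ATF6 cleavage before calling that arm spared.

4. Judge PERK inhibition by loss of its slower band. Measure phosphorylated and total eIF2α for the downstream consequence, remembering that other kinases can sustain that signal.

5. Calculate R as phosphorylated signal over total protein, then percent inhibition as 100 × (1 − R with drug / R with vehicle). Apply a paired test to log ratios from at least three independent experiments. Look at totals too, because losing IRE1α protein inflates R.

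6. Use ATF4, CHOP and spliced XBP1 only on days when infected DMSO wells show them. They can disappear while the sensors stay phosphorylated, so their absence does not prove inhibition.

7. If phospho-IRE1α moves, titrate on that day and read both sensors. A selective dose may not exist. Without one, report both effects and test droplets using PERK depletion or an unrelated inhibitor. These blots cannot distinguish crosstalk from off-target action or measure nuclease activity.

8. Draw a separate conclusion for each day. The case for PERK is strongest when it is blocked and IRE1α is unchanged. If droplets do not respond, consider adding the ATF6 inhibitor Ceapin-A7, since cooperating arms can mask a contribution.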